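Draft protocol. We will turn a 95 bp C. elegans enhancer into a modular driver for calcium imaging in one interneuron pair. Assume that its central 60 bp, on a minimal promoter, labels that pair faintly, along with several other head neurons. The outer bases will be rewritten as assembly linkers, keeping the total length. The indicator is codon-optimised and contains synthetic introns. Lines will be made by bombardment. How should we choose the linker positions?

Comments. Poor expression of a foreign coding sequence is the usual fear, but the codon choice and introns address that.

More depends on the inference that sequence which can be cut off can also be overwritten. These operations leave different spacing and junctions, so a part that survives one may fail after the other. If the shortened part also behaves differently, it may not be working as it does within the whole.

Here the linkers overwrite the flanks, while the only evidence comes from removing them, and if the intact enhancer does not label those extra neurons, removal has already changed the regulation. A worm enhancer core can be active alone yet completely silent between substituted flanks. Nobody knows why, or how often. You could end up with dark animals and blame the indicator.

The core's activity does not establish that its flanks are free to edit, so proceed as follows.

1. Take the shortest fragment that labels only the interneuron pair as your reference, and put the linkers outside it.
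2. If they must go inside, first test deletion and equal-length linker substitution of the left flank, the right flank and both, using GFP.
3. Score the pair and other neurons separately.
4. Compare the finished driver with the reference in several independent lines carrying a transformation marker before starting imaging.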